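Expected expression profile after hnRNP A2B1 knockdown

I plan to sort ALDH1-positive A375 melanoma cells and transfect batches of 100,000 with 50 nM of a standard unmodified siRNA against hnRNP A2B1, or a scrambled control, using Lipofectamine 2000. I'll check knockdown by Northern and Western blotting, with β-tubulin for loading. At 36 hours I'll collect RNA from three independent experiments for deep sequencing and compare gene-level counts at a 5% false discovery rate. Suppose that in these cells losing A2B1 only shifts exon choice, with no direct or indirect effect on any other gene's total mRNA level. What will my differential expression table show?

If only exon choice changes, my first expectation is a table containing just HNRNPA2B1. But that treats the siRNA as specific to one gene. Such specificity is often adequate when blotting for one protein, whereas sequencing inspects every transcript.

An unmodified guide strand also acts like a microRNA, repressing messages whose 3′ UTRs match its seed at nucleotides 2–8. Many transcripts carry such a match, and 50 nM for 36 hours is ample to lower a subset, typically by less than twofold. The scrambled control has a different seed, so it adds its own targets. Three experiments will reproduce these effects faithfully, the false discovery correction will accept them as real, and the blots cannot reveal them.

I also consider that exon skipping changes transcript length, and therefore counts, at constant molecule number. Most alternative exons are a small part of the message, so this should contribute fewer hits.

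I expect your table to show HNRNPA2B1 strongly reduced, plus roughly tens to hundreds of other genes, mostly reflecting off-target repression and its consequences. Check the downregulated genes for seed-match enrichment, and attribute changes to A2B1 only if they recur with an independent siRNA or reverse with an siRNA-resistant rescue. Use junction-level analysis to see the real splicing effect.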